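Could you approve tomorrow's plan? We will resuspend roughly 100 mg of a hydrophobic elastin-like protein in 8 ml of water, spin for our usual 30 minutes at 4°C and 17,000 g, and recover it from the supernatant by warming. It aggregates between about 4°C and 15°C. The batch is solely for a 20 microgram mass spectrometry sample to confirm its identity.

Your spin sits where the product begins to come out of solution, and partly aggregated material can be lost progressively, probably as small clusters settle. For a protein like yours, expect about a third to disappear in half an hour, against a sixth in two minutes. When yield matters, that is a reason to shorten the spin before trying urea, which at 4 M can block precipitation on warming.

But this loss can only mislead you if your answer depends on the amount recovered. You will still have thousands of times what you need, and the remaining molecules have the same mass. Run the 30-minute spin as written and submit the sample.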